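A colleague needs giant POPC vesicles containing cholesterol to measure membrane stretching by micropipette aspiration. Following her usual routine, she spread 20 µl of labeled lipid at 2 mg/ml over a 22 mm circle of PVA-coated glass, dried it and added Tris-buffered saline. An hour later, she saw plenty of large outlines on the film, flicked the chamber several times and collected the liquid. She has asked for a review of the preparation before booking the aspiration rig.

The two changes that matter are to use much less lipid and to replace flicking with gentle pipetting. Flicking frees the separate spheres that form in low salt. In saline, however, expect crowded hemispheres that are still connected to the film and break away as dense clusters. Large outlines before harvest thus do not guarantee anything she can aspirate singly. Her load, about eight times the suggested starting amount, encourages that crowding. Sonication would be a poor rescue, as even seconds of it leave smaller vesicles with internal tubules and adhering debris.

She should prepare the next batch as follows.

1. Plasma clean the glass, spin coat it with 5% PVA of molecular weight about 145,000, and dry it at 50°C for 30 minutes.
2. Distribute 5 µl of 1 mg/ml labeled lipid evenly over the same circle. This gives about 1.3 µg/cm² and leaves space between vesicles.
3. Keep the glass under vacuum for two hours or longer.
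4. Add 1 ml of the saline and allow about an hour for swelling, protected from bumps.
5. Focus at the film and then several micrometers up to tell packed domes from separate spheres.
6. Hold a pipette tip just clear of the surface and gently cycle 200 µl of buffer in and out. Do not flick the chamber.
7. Treat the receiving chamber with 3 mg/ml beta-casein for five minutes to prevent rupture, then transfer with a cut tip.

She should judge the batch in the receiving chamber, looking for unblemished, solitary vesicles roughly 10–100 µm wide. Groups of touching rings call for less lipid and fewer knocks. Undersized vesicles or tubules call for a lighter hand.

This advice comes from qualitative observations of DOPC, and her mixture may differ. She can check by tapping one chamber, pipetting a matched one, and tallying single, clustered and defective vesicles.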